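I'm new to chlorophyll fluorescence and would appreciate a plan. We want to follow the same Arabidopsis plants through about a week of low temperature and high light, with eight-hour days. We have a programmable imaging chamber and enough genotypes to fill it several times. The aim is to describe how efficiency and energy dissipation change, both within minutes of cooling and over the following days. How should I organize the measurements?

Most people would match the interval to the fastest change, then reassure themselves that the saturating pulses contribute under 1% of daily light. That calculation misses the risk. Under cold, bright conditions, sampling more often than hourly can inhibit plants substantially, imitating the injury you came to study. Build your week around a 60-minute interval, and use a separate set of plants for the first few minutes of cooling.

Start by checking that schedule, because the supporting observation was never quantified. Expose two groups to identical cold and light, measuring one on the full schedule and the other only before dawn. Compare their Fv/Fm every day and their ΦPSII just once, at the finish. A deficit in the hourly group calls for longer gaps. Don't use shorter gaps unless they pass this test for the whole week at your own pulse strength and duration.

For each run, ramp up the light in stages, allow a day for adjustment, and collect a day of warm data. Then cool the chamber.

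Take the dark minimum Fo and maximum Fm once before lights-on, and calculate Fv/Fm = (Fm − Fo)/Fm. At each hourly point, take steady fluorescence F′ and the pulsed maximum Fm′. These give efficiency, ΦPSII = (Fm′ − F′)/Fm′, and quenching, NPQ = Fm/Fm′ − 1. Remember that a fresh morning Fm hides any quenching carried through the night.

To divide up NPQ, switch the lights off for two minutes after the reading and pulse for Fm″. Resist waiting longer, as that can provoke stress responses too. Use Fm/Fm′ − Fm/Fm″ for the fast part and Fm/Fm″ − 1 for the slow part. Don't label all the slow part photoinhibition, since zeaxanthin and chloroplast movement contribute.

Put common reference lines in every load, estimate how much variance comes from run and from genotype, and be wary of comparisons wherever run dominates.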